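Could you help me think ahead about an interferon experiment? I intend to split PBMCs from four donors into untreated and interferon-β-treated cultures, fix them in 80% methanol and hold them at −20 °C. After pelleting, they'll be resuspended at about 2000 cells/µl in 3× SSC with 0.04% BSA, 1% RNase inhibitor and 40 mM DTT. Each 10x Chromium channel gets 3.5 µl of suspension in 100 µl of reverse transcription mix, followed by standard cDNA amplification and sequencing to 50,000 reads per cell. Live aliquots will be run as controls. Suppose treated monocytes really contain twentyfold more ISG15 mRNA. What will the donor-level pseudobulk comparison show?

If this experiment misled you despite good live controls, I would look first at what only the fixed cells experience: rehydration and carrying their buffer into reverse transcription. Concentrated SSC can inhibit that reaction through salt and magnesium chelation by citrate. However, 3.5 µl in 100 µl leaves about 0.1× SSC, or roughly 16 mM NaCl and 1.6 mM citrate, plus 1.4 mM DTT. That should be tolerated, and a modest efficiency loss would affect both conditions. Severe inhibition would show in the fixed samples' cDNA yield and UMI counts.

A less visible failure is RNA leaking from permeabilised cells and entering other droplets. To compress twentyfold to tenfold, background would have to roughly double the untreated monocytes' ISG15 signal. With conditions in separate channels, untreated cells only encounter untreated RNA, so there is no rich source for that contamination. Cold, high-salt buffer with RNase inhibitor also limits degradation. Leakage could blur which cell types express ISG15, but is unlikely to hide its induction.

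I expect the monocyte pseudobulk to show strong ISG15 induction in all four donors, near twentyfold (a log2 change of about 4.3), and broadly matching the live aliquots. Sum counts within monocytes for each donor and condition, pair by donor, and normalise with a method robust to strongly induced genes. Pooling all PBMCs would instead give an RNA-weighted response across cell types. Your loading of about 7000 cells per channel is reasonable, and I would proceed as planned.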